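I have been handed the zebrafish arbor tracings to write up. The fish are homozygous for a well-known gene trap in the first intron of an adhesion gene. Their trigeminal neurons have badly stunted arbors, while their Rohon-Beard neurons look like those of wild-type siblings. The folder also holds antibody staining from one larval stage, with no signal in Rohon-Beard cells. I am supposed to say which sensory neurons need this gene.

My difficulty is that the coding exons are still there. Splicing around the insertion could supply enough protein for Rohon-Beard cells even while trigeminal cells fail. I need a germline deletion, with protein loss confirmed by western blot. Then I will trace both cell types in deletion, trap and wild-type larvae of matched age and background. If the deletion stunts both, the requirement is shared. The blank staining could reflect weak or earlier expression, so I will check single-cell sequencing across development. For now, I can only write that this allele produced no detectable Rohon-Beard defect.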